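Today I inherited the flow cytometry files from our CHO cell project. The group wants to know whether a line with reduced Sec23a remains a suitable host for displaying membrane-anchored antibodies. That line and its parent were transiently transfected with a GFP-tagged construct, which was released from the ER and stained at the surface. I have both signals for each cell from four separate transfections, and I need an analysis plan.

I should compare the lines within expression classes and leave the bright cells in. Sec23b may cover light loads, so one average could hide a shortfall in our best producers. For each transfection, I will call the parent's top GFP fifth high, halve the rest, and apply those gates to both lines. Transport is surface over total signal, both background-corrected. I will report each class's ratio of medians, depleted over parental, with high as my main comparison. I am extrapolating from limited HeLa evidence, so I will check whether the gap widens with expression.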